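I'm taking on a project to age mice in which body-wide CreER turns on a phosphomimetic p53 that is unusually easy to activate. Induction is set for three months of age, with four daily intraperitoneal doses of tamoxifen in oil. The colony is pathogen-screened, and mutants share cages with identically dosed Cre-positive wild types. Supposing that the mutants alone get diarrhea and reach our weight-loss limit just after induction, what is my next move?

Diarrhea makes everyone think of an outbreak, but that would be a poor fit in a screened colony with unaffected cagemates.

I notice instead that the animals acquire an exaggerated damage response during the very days when we give them something to respond to. Where a sensitivity and a provocation always arrive together, their joint effect gets booked to the sensitivity. Controls only tell me that the provocation is bearable without it.

Here I have touchy p53 in a fast-renewing gut lining, with repeated oily injections right beside it. The error would run toward lethality, and I might shelve an aging model that could have aged perfectly well.

E3-dead MDM2, which also leaves p53 primed, gives me reason to check. Those mice can suffer severe intestinal damage from intraperitoneal tamoxifen, probably through local stress, but tolerate equal subcutaneous doses with no evident loss of recombination. Whether my allele behaves that way is unknown.

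So I'd hold the dose fixed and vary only where it goes, with both routes on the animal protocol. A few mutants and wild types, all over 20 g, would get 3 mg and then 2 mg daily for three days, either abdominally or under the skin of the back. I'd want daily weights, plus histology and allele-specific PCR on days 5 and 10. If the subcutaneous mutants keep a normal gut and switch equally well, that is how I'll induce the aging cohort.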